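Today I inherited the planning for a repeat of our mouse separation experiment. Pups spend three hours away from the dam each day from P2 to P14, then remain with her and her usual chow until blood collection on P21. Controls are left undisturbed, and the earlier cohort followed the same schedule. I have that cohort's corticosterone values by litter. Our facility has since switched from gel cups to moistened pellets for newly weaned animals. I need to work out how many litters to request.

These pups stay with their dam until sampling, so they never receive the weanling food. A switch from incomplete gel to chow matters when early-weaned pups depend on it, because it can erase a corticosterone rise. Here both cohorts have milk and the usual chow throughout, and I can use the earlier estimates. I will calculate litters per group as 16 × (SD/difference)², taking the SD of litter means, for about 80% power at two-sided α = 0.05. Then I will round up and allow for uncertainty and breeding losses.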